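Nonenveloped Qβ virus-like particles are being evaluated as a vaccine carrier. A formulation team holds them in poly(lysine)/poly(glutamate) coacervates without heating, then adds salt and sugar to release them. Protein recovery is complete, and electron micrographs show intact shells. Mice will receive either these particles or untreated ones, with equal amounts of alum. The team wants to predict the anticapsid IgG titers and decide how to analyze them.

An IgG titer depends on particle dose, epitope exposure, and adjuvant action. Recovering intact particles secures only the first. Even full infectivity, in a live virus, would not secure the others.

Release leaves polypeptides alongside the particles. These might mask epitopes or compete for alum, so the working prediction is lower IgG, despite the adjuvant reputation of polycations. Neither mechanism is proven, and the prediction extrapolates from little evidence.

To test it, follow how the sample acquires its differences. Let A be the geometric mean titer for particles in buffer, B for particles in release solution, C for that mixture with polypeptides, and D for coacervate-derived particles. Then

D/A = (B/A) × (C/B) × (D/C).

The three factors estimate the vehicle, polypeptide, and encapsulation effects. Immunize all four groups at matched doses, add a polypeptide-only control, and titrate against native particles.

Calculate a confidence interval for the difference in mean log titers between groups D and A, then back-transform it. Expect D/A below one, and accept preservation only if the lower limit exceeds your predefined margin.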